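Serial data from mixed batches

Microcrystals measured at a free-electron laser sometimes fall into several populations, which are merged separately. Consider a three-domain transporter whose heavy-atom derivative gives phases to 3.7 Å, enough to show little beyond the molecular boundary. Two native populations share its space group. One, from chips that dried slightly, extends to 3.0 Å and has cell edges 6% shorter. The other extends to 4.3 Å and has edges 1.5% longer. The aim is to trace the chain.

Begin by averaging the phased map with the 4.3 Å population, refining a near-identity operator. Its cell differs enough to add phase information, while its conformation probably still matches. The sharper population is a riskier partner, because 6% shrinkage can shift domains beyond what one rigid operator can superimpose. Reach it afterwards by cutting each domain's density from the improved map and placing the pieces separately by molecular replacement. Support for this order is limited, so treat the percentages as guides and check that connectivity really improves.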